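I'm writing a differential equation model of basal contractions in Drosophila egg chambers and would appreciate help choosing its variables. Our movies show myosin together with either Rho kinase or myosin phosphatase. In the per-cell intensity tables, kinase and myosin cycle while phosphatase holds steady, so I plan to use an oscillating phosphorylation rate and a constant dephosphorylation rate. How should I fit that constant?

Remeasure phosphatase before making it a constant. It redistributes toward myosin during pulses, so per-cell averages cancel local gains against surrounding losses. Using time-averaged myosin alone, place a small square within the brightest medial patch's half-maximum contour, and anchor it to the cell. Compare its bleach-corrected, normalized traces with your whole-cell values. If phosphatase cycles locally while the total holds steady, model exchanging patch and surrounding pools with a conserved sum. Constrain their timing with the local myosin–phosphatase cross-correlation, expecting phosphatase to trail by roughly a minute.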